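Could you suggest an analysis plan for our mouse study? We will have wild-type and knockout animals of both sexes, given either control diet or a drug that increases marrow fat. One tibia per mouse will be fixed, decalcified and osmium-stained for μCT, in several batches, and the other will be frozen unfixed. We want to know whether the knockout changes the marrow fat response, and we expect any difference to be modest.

Start by finding out whether any stained tibiae have a ruptured proximal cortex. These read low for proximal and total fat, and even a strong drug response sometimes fails to appear in them. Averaging all your bones could therefore bury a modest genotype difference. Distal fat shows no detectable loss, so a well-stained distal end does not clear a bone.

1. Code the scans and, before segmentation, go through every bone's proximal cross-sections with contrast adjusted for the faint cortex. Do this whatever the handling history. Score a rupture only where the wall is broken. Vascular canals and sparse staining do not qualify.
2. Count ruptures by group, sex, storage, transport and batch. An excess among knockouts could look like a blunted response.
3. Segment fat separately above and below the tibia-fibula junction.
4. In each region, compare ruptured and intact bones of the same sex, genotype, treatment and batch, as far as numbers allow. Males and untreated mice can have ruptures too, but the low readings are established only in females with drug-expanded fat, so check your other groups.
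5. Use intact bones for the main proximal and total results, and show the analysis with all bones alongside. Retain distal values from ruptured bones if step 4 supports that, and state sample sizes for each region.

Should an entire group be ruptured, its proximal and total values are probably too low, and a null result is inconclusive. You can cross-check with Adipoq and Fabp4 qPCR on the frozen tibiae, although both are PPARγ targets and need not follow fat volume if your drug activates that receptor.

Nobody knows why bones rupture. If yours do, shorter storage and avoiding flights are worth trying next time, though neither is a proven fix.

For this study, analyse normally if every wall is whole. Otherwise, judge the knockout's proximal and total response from intact bones.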